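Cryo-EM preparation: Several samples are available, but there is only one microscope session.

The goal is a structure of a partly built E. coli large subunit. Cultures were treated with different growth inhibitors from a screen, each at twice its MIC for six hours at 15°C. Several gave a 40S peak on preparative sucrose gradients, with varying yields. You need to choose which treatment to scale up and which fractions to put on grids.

Do not choose by yield yet. The tallest peak could hold damaged particles, whose missing density you might then model as an assembly stage. Six hours at 15°C is about one doubling, and by then even vancomycin, a cell-wall drug, can generate a ~40S particle. This may result from lysis, but little evidence exists on its cause or on which other drugs share it. Qualify each candidate before scaling up.

1. Check the doubling time and MICs at 15°C. Grow vehicle, vancomycin and tetracycline cultures beside the candidates for every harvest. Vancomycin may well fail to give a blank trace.
2. Introduce [14C]-uridine with each drug, and collect radioactivity and A260 profiles after about five minutes, one hour and six hours. Set aside candidates whose peak shows up only at six hours. This is the most useful first filter.
3. Watch for declining turbidity and RNA in the supernatant. Choose a harvest that precedes both lysis and any vancomycin peak, even if you then need more culture.
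4. Confirm from absolute rRNA amounts that the fractions hold mainly 23S. Measure the immature share of 5′ ends for 16S and 23S by primer extension, beside equivalent vehicle fractions.
5. Compare protein content with 15N-labeled ribosomes by mass spectrometry. Favor fractions carrying assembly factors such as DeaD. An absence of late proteins is ambiguous, since degradation causes that too.
6. Wash the cells and chase for up to three hours with a 1000-fold excess of unlabeled uridine. Require transfer of label into mature particles, using a vehicle chase to allow for the first half hour or so of carryover.
7. If the paper will claim direct assembly inhibition, establish that doses above the MIC spare bulk translation, cell-free translation and ribosomal protein synthesis.

Prepare grids from a nonradioactive repeat of the treatment whose particle appears early, carries assembly factors and matures. Use yield to break ties.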